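Dear student,

Potassium calibration is supposed to tell a physiologist how much voltage a dye's glow represents. The voltage at each potassium step is often calculated using borrowed membrane permeabilities. If those for sodium and chloride are too high, the dye seems more sensitive than it is, and real responses come out too small, however neat the fit. Any measurement made against an untested yardstick inherits the yardstick's error. That brings me to your project.

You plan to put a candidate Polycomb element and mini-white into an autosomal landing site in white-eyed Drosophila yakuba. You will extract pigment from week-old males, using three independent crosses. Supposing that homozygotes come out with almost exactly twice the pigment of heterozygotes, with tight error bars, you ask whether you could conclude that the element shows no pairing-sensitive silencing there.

That conclusion would rest on a number you never measured, and precise data would not expose it. Your borrowed permeability is the belief that an unsilenced reporter doubles, and your shrunken response would be the silencing.

In melanogaster, mini-white by itself can give far more than double, depending on where it lands. The reason is unknown, and I can only suspect the same of yakuba. But if your site's natural rise were tenfold, that tidy doubling would conceal fivefold silencing.

From your two values, then, report the pigment and leave silencing undetermined. To decide it, put the same reporter without the element into the same site, and collect both zygosities alongside your test flies, matching age and sex and using 30 to 50 heads per extract. Divide the test line's heterozygote/homozygote ratio by the control's. A result near 1 would support your conclusion for that site, while one clearly above 1 would indicate silencing.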